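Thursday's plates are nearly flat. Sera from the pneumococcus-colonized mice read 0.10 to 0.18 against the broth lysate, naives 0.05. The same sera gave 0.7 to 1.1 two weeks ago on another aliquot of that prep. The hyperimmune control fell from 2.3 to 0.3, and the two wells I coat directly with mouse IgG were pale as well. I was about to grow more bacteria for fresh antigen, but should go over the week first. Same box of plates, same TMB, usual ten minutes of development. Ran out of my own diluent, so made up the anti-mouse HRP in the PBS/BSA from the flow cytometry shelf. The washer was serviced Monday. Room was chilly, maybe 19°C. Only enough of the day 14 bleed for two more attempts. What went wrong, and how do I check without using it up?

My bet is sodium azide in the flow cytometry PBS/BSA. Staining buffers often contain 0.05 to 0.1%, and azide inhibits HRP. Your mouse IgG wells need neither lysate nor serum, so their failure points to detection. Hold off growing bacteria.

Read the label or ask whoever made the buffer, then run a test that uses no serum. Coat and block a few strips with mouse IgG as usual. Dilute the conjugate in the borrowed buffer and in fresh azide-free diluent, and compare them in duplicate, washing by hand. Strong color with only the fresh diluent confirms the cause. Discard any diluted conjugate from Thursday. The stock should be fine if the buffer never went into it.

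Put a further strip with fresh diluent through the washer. If it is pale while its hand-washed partner works, suspect cleaning solution left from the service, flush the lines and replace the wash buffer. If everything is pale, add a little freshly diluted conjugate straight to TMB, which should turn blue within a minute or so. If it doesn't, try another conjugate and another TMB, one at a time. A room at 19°C would slow development a little, but would not take 2.3 down to 0.3.

Once detection works, run the hyperimmune control and a naive serum on lysate, ideally Thursday's aliquot alongside another. Fresh antigen is only worth considering if the IgG wells recover and the hyperimmune stays low on both. When it is back near 2.3, repeat the day 14 sera and disregard Thursday's values. Any of Thursday's serum dilutions kept at 4°C may serve for that repeat and spare the bleed.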